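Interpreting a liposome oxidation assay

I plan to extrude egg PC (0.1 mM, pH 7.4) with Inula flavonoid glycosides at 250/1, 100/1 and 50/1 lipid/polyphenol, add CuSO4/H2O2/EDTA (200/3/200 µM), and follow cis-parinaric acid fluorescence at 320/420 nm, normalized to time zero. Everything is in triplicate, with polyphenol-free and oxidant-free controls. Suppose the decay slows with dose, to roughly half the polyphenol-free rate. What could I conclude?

Flavonoids bind copper, which can mimic radical scavenging in this kind of assay. Here, however, they are present at only 0.4–2 µM against 200 µM copper already complexed by EDTA, so they could sequester only about 1% of it. That is unlikely to halve the rate. They also absorb at 320 nm, but only by roughly 0.04 or less per centimetre, and normalization removes constant attenuation.

Provided the oxidant-free signal is reasonably stable, you could conclude that the glycosides dose-dependently protect the membrane probe from oxidation, roughly halving its rate in this system. That supports antioxidant activity in egg PC liposomes, most plausibly through radical interception.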